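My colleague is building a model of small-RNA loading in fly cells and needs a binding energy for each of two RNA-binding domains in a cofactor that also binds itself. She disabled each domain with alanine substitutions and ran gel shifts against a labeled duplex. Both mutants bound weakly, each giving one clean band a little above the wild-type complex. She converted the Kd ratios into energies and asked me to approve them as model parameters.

These energies are not ready for the model. Disabling one domain can make a self-associating protein's RNA complex larger despite weaker binding, apparently through multimerization. Her single, slower bands therefore need not be 1:1. Since charge and shape also affect mobility, she should size wild-type and mutant complexes by gel filtration at three or more protein concentrations spanning the binding transition. Rising mass suggests multimers. Only if stoichiometries match should she enter RT ln[Kd(mutant)/Kd(wild type)] as a domain's energy. Otherwise, she should report apparent Kd values with sizes and measure verified monomeric domains.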